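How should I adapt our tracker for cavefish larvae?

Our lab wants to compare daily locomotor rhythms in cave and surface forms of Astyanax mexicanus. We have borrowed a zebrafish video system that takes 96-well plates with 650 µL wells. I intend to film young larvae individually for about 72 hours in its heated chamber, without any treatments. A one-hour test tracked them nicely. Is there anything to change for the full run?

The detail that stands out is three days in a warm well holding under a milliliter. Evaporation barely shows in an hour, but over days it concentrates the salts. Daily water additions turn that rise into repeated swings and startle the animals.

For zebrafish aged 4 to 7 days, the answer is optical adhesive qPCR film. They tolerate being sealed in, despite the obvious oxygen concern, and reportedly sustain stronger behavior. Stable salinity may be why, but this is unconfirmed. Tolerance in your species is not established, so pilot both forms first:

1. Load spare larvae and bring the medium up to the rims.
2. Dry the surface, apply film from edge to edge, and secure it around all wells.
3. Match detection settings to actual movements through the film, with lights on and off.
4. Run unopened, alongside siblings in an open plate refilled daily, and stop if the video shows distress.
5. Omit wells with leaks or bubbles, because trapped air can disrupt tracking.

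Adopt sealing if both forms stay healthy and their activity holds up through the final day. Otherwise, keep both open and refill them identically.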